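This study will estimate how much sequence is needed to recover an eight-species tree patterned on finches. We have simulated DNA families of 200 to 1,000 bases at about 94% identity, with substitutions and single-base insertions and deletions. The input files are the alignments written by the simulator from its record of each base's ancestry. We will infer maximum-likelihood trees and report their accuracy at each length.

We will use a column-by-column indel model as the primary analysis. Such a model can lose its topological advantage when an aligner like ClustalW pushes unrelated bases into one column, which happens even among very similar sequences. Our columns come directly from recorded ancestry, so their homology is correct and that concern does not apply. Each indel also affects just one base, so the model will not count one long event as many.

We will fit the model to the files as supplied, with no realignment step. Treating gaps as missing would discard real information here and will serve only as a baseline. At each length, we will record the fraction of correct topologies and bootstrap over simulated trees for an interval. We will separately compute branch score distance after scaling the true and inferred trees to a mean branch length of one.

The resulting length requirements will be reported as applying to correctly aligned sequences with single-base indels.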